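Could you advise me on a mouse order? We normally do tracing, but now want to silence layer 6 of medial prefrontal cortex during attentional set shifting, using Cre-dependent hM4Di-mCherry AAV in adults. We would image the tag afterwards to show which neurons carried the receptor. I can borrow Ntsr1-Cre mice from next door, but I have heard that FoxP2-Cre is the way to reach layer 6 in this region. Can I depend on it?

Most people would borrow the Ntsr1-Cre mice, and they could end up silencing an input to the nucleus accumbens. Prefrontal labeling varies from lab to lab: GN220 has given accumbens-projecting layer 5a cells with layer 6 empty, while a line listed as GN209 has given mostly layer 6 corticothalamic cells. The founder may or may not be responsible.

FoxP2-Cre does label mainly layer 6 here. It also includes some layer 5 cells, with axons in the ventral tegmental area as well as thalamus, so it needs its own pilot.

Ask your neighbors which founder they keep. Inject a Cre-dependent reporter across the deep prefrontal layers of two or three mice, with motor cortex as a control. Immunostain the reporter, calbindin (layer 2/3), Ctip2 (5b and 6) and FoxP2 (6). Count cells by layer and image accumbens and mediodorsal thalamus, repeating injections that label under about 100 cells.

Keep the borrowed mice if layer 6 and thalamus dominate. If layer 5 and accumbens dominate, order FoxP2-Cre and pilot it identically before training begins.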